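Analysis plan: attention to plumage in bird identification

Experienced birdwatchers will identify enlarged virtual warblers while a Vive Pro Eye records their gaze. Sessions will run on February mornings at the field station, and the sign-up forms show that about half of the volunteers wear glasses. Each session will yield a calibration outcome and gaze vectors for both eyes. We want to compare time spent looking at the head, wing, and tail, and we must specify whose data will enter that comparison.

At every fitting, the operator will fold the bottom rubber flaps down, away from the headset lenses, and confirm that the volunteer's glasses have not pushed them back. Frames can trap these flaps over the infrared illuminators without affecting the view, so excluding everyone who fails calibration would discard trackable people. We will also warm the headset until neither set of lenses fogs when worn.

Volunteers will calibrate in their glasses. A failure will prompt removal, inspection for flaps and fog, and another attempt, followed by their own contacts if available. Only then may they be excluded. These remedies rest on informal observation, so we will log whether each helps.

Validation will use head-fixed targets covering the birds' positions and depths. From 0.5 to 1.5 seconds after each onset, we will calculate the mean gaze-to-target angle for accuracy and its standard deviation for precision, checking each eye for frozen values.

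Glasses degrade both measures even after careful fitting. The head, wing, and tail regions will therefore be sized from a pilot that includes glasses wearers.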